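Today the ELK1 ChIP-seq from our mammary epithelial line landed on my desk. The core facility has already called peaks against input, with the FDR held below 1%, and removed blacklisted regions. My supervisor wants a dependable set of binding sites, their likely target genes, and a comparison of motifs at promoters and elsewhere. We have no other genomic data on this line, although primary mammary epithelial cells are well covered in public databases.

Ordinarily I would accept every significant peak, but the FDR does not tell me how many will validate. For an open-chromatin binder like ELK1, inaccessible calls can make up a quarter of the list or more. They are chiefly distal and mostly fail retesting, which would distort both targets and motifs. I will download DNase regions for the primary cells, a close enough relative, and keep only peaks whose most enriched 250 bp overlaps one. The evidence is slim and I will lose some real sites, so I will save the remainder and compare samples of both groups by ChIP-qPCR.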